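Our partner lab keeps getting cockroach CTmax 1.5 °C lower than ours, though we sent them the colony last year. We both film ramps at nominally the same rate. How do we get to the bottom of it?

Start by swapping about ten videos with their temperature logs and scoring them blind. A 1.5 °C gap is more likely to come from scoring or temperature measurement than from genetic change in one year. I'd check these in order.

- If you score the same videos differently, the endpoint is responsible. Loss of righting, spasms and last movement occur at different temperatures, so agree on one definition with example clips and shared software settings. If software scores last movement in a water bath, check its ramp endpoints by eye, even if it never runs late at constant heat. A noise threshold borrowed from that assay may count bubbles or flicker after coma as movement and inflate CTmax.
- If scores agree, check both labs' probes against one reference thermometer at 40 to 50 °C, then log a ramp inside a test container. Thicker or larger containers lag more and inflate CTmax read from the bath, while a slower true ramp usually lowers it. Match containers, immersion, starting temperature and measured rate.
- If the rigs agree, compare the animals, since cooler rearing can lower CTmax. Hold both colonies at the same measured temperature for two weeks with the same food and water, and test adults of one sex and similar age.

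Should the gap persist, exchange about 20 animals each way, give them two weeks to settle, and test both stocks together in each lab. A difference that follows the lab points to method or housing. One that follows the stock points to rearing history, health or genetics, so retest offspring raised in one room.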